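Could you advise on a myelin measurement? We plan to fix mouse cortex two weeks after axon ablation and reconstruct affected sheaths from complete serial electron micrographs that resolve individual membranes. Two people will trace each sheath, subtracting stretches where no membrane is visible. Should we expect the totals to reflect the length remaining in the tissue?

Subtracting whatever you cannot see is risky when detection depends on a signal that the treatment weakens. Fungal spores lying outside airway cells, for example, can take up so little dye that they are mistaken for engulfed ones. With fluorescent myelin, axon loss can leave dim bridges that two-photon picks up and confocal can overlook, probably inflating the apparent loss.

For that to happen, though, membrane has to be recognised by its fluorescence. You will recognise it by structure, at a resolution that shows even a thin bridge, so dimness cannot create a gap. Expect your totals to reflect the remaining length in the fixed tissue, and subtract the empty stretches as planned.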